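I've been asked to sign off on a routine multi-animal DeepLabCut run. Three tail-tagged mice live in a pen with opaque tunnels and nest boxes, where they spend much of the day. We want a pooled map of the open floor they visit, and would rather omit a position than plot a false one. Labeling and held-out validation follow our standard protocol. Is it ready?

These mice will sometimes touch, and then this mode sheds keypoints, probably through uncertainty over which body owns them. Extra labeling does little about it. With distinguishable animals, naming each one's parts in a single-animal project can recover more.

But that approach suits a group that stays in view, because it predicts every part in every frame. Ours will keep disappearing into shelters. I'd get coordinates for absent mice and have to delete all those intervals, or risk the false positions we most want to avoid. Multi-animal mode can leave a hidden mouse blank, and we can tolerate its gaps. The plan is ready to run as written.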